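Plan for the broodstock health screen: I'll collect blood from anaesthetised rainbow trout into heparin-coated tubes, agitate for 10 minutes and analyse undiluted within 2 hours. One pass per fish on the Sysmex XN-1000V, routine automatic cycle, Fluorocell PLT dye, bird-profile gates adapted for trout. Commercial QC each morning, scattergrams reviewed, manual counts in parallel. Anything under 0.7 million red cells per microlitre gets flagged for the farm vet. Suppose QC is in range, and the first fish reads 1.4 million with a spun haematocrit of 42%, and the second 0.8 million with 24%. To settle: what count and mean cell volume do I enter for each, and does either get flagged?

Let's put the arithmetic up first. Mean cell volume in femtolitres is ten times the percentage haematocrit, divided by the count in millions per microlitre. We get 420/1.4 and 240/0.8, both 300 fL, which is plausible for trout.

Now, the low fish ran straight after the higher one, so could leftover cells have lifted it over the threshold? For a true 0.7 to read 0.8 after a 1.4, we'd need carryover of 0.1 out of a 0.7 difference, or about 14%. Even if we treat the residue as purely additive, we'd need 7%. The automatic cycle rinses between samples, and carryover is ordinarily around 1% or less. Trout red cells are large and nucleated, but in well-mixed, unclotted blood we have no reason to expect that much retention. At 1% we'd add at most 0.014 million, which leaves the decision unchanged. The spun haematocrit never passes through the analyser, and it falls in exactly the same proportion as the count, which supports the second reading.

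So we enter 1.4 million per microlitre and 300 fL for the first fish, and 0.8 million per microlitre and 300 fL for the second, noting that the volumes come from spun haematocrits. Neither gets flagged.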